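**When replication cannot help**

A western blot is meant to measure a protein, recognised by antibody binding and size. For RUFY1 in HeLa cells, one antibody also detects an unrelated protein just where the short form belongs. Adding that band to the total exaggerates abundance and, because the intruder stays constant, flattens real changes.

Phage purification has a comparable blind spot. Two phages of similar density and shape look like one in gradients and micrographs. They can even persist together through plaque picking, for unknown reasons. In both examples, unlike things agree in the property examined, and only different evidence, from depletion or sequencing, distinguishes them.

**Worked case**

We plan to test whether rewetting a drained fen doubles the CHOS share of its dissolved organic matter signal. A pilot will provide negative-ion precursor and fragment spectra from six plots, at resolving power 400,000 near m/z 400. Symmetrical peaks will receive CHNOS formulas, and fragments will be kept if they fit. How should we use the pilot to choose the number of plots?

The calculation equates one peak with one composition, although anything the instrument cannot separate is summed. Here the band is about 1 mDa wide, and the possible intruders are ions containing P, Cl or F, which appear to favour CHOS assignments. Their contribution is unknown. If steady, it would shrink the apparent doubling, and extra plots would only make the wrong ratio more precise.

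Nothing can be selectively depleted here, so follow the phage example and inspect all the data. Recalibrate the unfiltered pilot spectra, then match measured precursor-minus-product masses within ±0.2 mDa to reference losses including phosphorus and halogens. Flag formulas contradicted more often than decoys predict, reassign with the added elements, and seek isotopic or higher-resolution confirmation. Estimate the mean and variance with and without flagged peaks, and adopt the larger resulting number of plots.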